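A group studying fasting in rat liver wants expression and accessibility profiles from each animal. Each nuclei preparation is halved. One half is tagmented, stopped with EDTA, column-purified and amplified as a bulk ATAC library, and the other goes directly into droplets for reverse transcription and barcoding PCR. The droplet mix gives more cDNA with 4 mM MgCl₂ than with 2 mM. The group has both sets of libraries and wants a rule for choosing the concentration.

Start from where ATAC reads originate. Suppose intended tagmentation contributes N reads, of which P lie in peaks. Let droplet reactions at magnesium concentration m add B(m) background reads, with a small fraction q landing in peaks by chance. The fraction of reads in peaks is then

FRiP(m) = [P + qB(m)] / [N + B(m)].

Because q is below P/N, FRiP falls as B grows. This matters when tagmented nuclei are lysed in an RT-PCR droplet, where magnesium apparently revives leftover Tn5 and free adapters prime amplification. That arrangement calls for decoy DNA and an adapter-blocking oligonucleotide.

Here, however, the nuclei are divided before tagmentation. No Tn5 enters the droplets, and no ATAC fragment comes from them. Thus B(m) = 0 and FRiP = P/N, whatever the droplet mix contains.

The choice therefore reduces to ordinary RNA optimization. Downsample the RNA libraries to equal reads per nucleus, compare UMIs and genes detected, and adopt 4 mM if its advantage holds. Neither additive is needed, and the bulk ATAC libraries receive their usual quality checks.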